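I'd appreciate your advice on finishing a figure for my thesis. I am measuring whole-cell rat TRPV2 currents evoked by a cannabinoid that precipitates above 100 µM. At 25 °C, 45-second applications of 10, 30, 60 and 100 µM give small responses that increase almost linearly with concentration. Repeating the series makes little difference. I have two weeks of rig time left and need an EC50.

Data like yours arise when a weak agonist opens few channels and each application ends before the current settles. Heat sensitization increases the amplitude, but the response stays slow at 25 °C.

On a fresh coverslip each time, ramp your patched cell once to roughly 60 °C without cannabinoid. Then hold 42 °C for the entire series, replacing your timer with a plateau at every concentration. Subtract the primed 42 °C baseline and fit the Hill equation. Quote an apparent EC50, stating the heating conditions, only if the curve bends toward a maximum.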